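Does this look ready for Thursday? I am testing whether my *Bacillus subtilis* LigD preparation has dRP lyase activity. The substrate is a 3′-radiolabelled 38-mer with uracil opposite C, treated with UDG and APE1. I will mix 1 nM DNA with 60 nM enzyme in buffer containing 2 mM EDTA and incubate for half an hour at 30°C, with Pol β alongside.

Replace the EDTA with about 0.6 mM MnCl₂ and add 10 µM dGTP or GTP, keeping one tube without nucleotide. Your substrate has a one-nucleotide gap, and LigD shows dRP release only after filling it. Cleavage itself is metal-independent, but synthesis is not, so your current plan would probably make LigD look inactive while Pol β works.

For a metal-free test, build a fully paired nick whose downstream strand has one extra, unpaired, 5′-phosphorylated deoxyuridine. Treatment with UDG alone then gives a dangling dRP with nothing left to fill.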